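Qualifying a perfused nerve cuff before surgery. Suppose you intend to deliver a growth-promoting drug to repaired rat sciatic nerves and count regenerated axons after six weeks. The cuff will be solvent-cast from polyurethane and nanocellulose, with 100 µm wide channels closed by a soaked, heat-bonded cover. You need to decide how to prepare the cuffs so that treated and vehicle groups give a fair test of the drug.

Possible fault: The channels may flatten during assembly, making an underdelivered drug seem ineffective. Inspection at demolding would miss this. Cast poly(vinyl acetate)/cellulose nanocrystal channels of this width finish soaking and bonding with half their depth at best, whereas those heat-pressed on the mold stay in shape. Polyurethane needs its own test.

Check: Leave half a dried film as cast. Press the remainder on its mold between PTFE sheets. The poly(vinyl acetate) setting, 90 °C for one hour, is a starting point worth trying at low pressure. Measure depths, soak and bond both portions the same way, and cut three cross-sections from each to see how much remains.

Action: Use pressed cuffs for implantation, and reduce the width if their channels droop. Favor 50 µm, because in the poly(vinyl acetate) composite, pressed 100 µm channels can pass air on the bench and still shut in rat cortex. Screen each cuff underwater for leaks and blockage. Then place a few around nerves, infuse a tracer, and start the regeneration study once delivery is confirmed.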